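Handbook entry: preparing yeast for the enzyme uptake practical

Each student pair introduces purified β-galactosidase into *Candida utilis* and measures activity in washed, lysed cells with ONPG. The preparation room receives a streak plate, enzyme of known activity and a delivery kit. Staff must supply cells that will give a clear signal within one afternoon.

1. Keep the walls on. Xfect delivers this large enzyme about equally without spheroplasting, which adds work and fragility.
2. Collect early-log YPD cultures below OD600 1, because growth phase affects uptake.
3. Wash into salt-free 10 mM MES, pH 6.0. Buffer matters most, and steps 2 and 3 together roughly double or triple activity over the standard PBS preparation. Recheck this with new strains.
4. Give 4–5 µg of enzyme 30 minutes with Xfect to form complexes, then an hour with cells.
5. Wash, trypsinize and rewash before lysis, since surface enzyme also cleaves ONPG.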